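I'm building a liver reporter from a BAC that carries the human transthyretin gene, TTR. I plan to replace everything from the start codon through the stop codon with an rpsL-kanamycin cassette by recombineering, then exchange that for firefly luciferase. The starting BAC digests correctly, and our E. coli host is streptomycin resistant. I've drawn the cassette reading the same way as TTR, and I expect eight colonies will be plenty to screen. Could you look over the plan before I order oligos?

The usual design points the cassette along the gene, because it has its own promoter and is removed later. But E. coli must first maintain that intermediate, and at human TTR this direction fails to give stable clones, whereas the opposite works. Nobody knows why, and the evidence covers only this locus, but it is yours. Reverse the cassette.

Call the 50 sense-strand bases before the start codon U, and the 50 after the stop codon D. Read the cassette from promoter to kanamycin end, and order these primers, written 5′ to 3′:

- The forward primer is U plus the reverse complement of the cassette's last 24 bases.
- The reverse primer is the reverse complement of D plus the cassette's first 24 bases.

Screen a 96-well plate by PCR across both junctions, then check positives by pulsed-field digest. Electroporate verified DNA into fresh streptomycin-resistant cells, selecting for backbone and cassette, and confirm the digest and streptomycin sensitivity after regrowth.

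Restore recombineering and exchange in luciferase on streptomycin, pointing it in TTR's direction. Finally, retransform, digest again, and sequence the insert and junctions.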